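Dear student,

A hurried reader, seeing mutant mice stay on a rotating rod as long as normal mice, would call their coordination intact. Yet earlier sessions can hide a real deficit, possibly through practice, and training every mouse equally does not remove the bias. A test can change its subject, so that the next test measures something different. Keep that in mind for your project.

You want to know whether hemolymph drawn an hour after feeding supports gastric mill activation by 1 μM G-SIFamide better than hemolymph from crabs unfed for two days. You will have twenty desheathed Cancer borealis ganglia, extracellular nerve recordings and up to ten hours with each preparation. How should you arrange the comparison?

With so much time, you could make each preparation its own control, but an experienced subject often reacts less than a new one. Your first application would be the mouse's earlier session, and balancing the order would be as little help as equal training. For reasons nobody knows, one exposure in hemolymph suppresses gastric mill activation even through six hours of washing. The second hemolymph would seem ineffective, while continued pyloric acceleration persuaded you that all was well.

Mice can be offered an unfamiliar task, but you need fresh ganglia. Assign ten at random to each feeding state, and give each one 15-minute application of peptide in hemolymph. Identify the rhythm by inferior cardiac neuron bursts lasting a second or more, without demanding strict alternation of the lateral and dorsal gastric neurons. Then compare burst counts and time spent rhythmic between groups.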